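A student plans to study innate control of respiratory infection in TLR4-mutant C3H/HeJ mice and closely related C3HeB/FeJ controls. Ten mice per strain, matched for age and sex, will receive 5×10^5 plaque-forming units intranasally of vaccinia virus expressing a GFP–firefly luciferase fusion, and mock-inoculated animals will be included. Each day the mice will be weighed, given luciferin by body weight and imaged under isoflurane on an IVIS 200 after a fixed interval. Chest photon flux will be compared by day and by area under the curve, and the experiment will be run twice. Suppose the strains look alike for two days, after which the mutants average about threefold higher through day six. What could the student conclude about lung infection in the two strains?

Chest light depends on tissue absorption and luciferin delivery as well as virus, so I'd ask whether those really cancel between strains. Both are agouti C3H mice of similar build, and their matching signals over the first two days argue against a fixed optical difference. Illness could introduce one later, because thinner mice absorb less light and inflamed lungs may admit more luciferin. However, dosing follows body weight, modest wasting should change transmission by roughly tens of percent, and consolidation or cooling would tend to dim the sicker animals. A sustained threefold artefact is unlikely.

Luciferase also reports viral gene expression rather than infectious particles. With the same replicating virus in the same tissue, though, these should track each other reasonably well.

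The student can conclude that infection establishes similarly, but that the mutants control it less well and carry a greater lung burden from day three through day six. Report this as about threefold higher chest bioluminescence, since an exact titre ratio would need lung plaque assays. The result supports a protective role for TLR4, although these substrains differ at other loci, so definitive attribution would need a matched knockout or rescue.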